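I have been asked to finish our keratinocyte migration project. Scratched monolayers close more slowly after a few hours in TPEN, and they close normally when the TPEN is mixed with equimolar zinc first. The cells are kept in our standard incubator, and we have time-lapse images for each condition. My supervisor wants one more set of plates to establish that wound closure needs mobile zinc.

Repeating the rescue won't settle this, because a copper requirement would give the same images. In air, TPEN pulls even tightly held Cu(I) away from its ligands, since oxygen converts the captured metal to Cu(II), which TPEN grips far harder. Zinc leaves TPEN slowly, so premixing prevents that capture too.

What I need is a chelator that enters cells and takes copper selectively. I'll scratch four groups on the same day: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). A viability pilot comes first and will include the loaded complex. I can build the PSP-2 range around 10 µM for five hours, although keratinocytes may differ from other cells. Spare wells will go for inductively coupled plasma mass spectrometry to show which metals fell.

If PSP-2 slows closure and its loaded form doesn't, copper is implicated and I can't credit zinc for the TPEN effect. If PSP-2 lowers copper but closure stays normal, zinc becomes more plausible, with manganese and iron still possible. I would then follow up with zinc imaging. If the loaded complex also slows closure, I should suspect something other than metal removal.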